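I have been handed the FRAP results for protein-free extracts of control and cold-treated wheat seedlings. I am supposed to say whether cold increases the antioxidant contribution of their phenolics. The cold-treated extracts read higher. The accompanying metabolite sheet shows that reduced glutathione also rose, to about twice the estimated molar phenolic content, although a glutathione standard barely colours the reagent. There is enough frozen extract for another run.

I can't credit phenolics yet. That much glutathione could double their signal or worse, and allowing one or two extra electrons per thiol would probably undercorrect. I need to remove the bias chemically.

I'll rerun both groups, adding 2.5 equivalents of mercury(II) acetate relative to thiol before the FRAP reagent, and collect everything as highly toxic waste. The dose is uncertain for plant extracts, so I'll vary it to find a plateau without cloudiness. If the blank holds steady and a masked phenol–glutathione standard comes within about 10% of phenol alone, I'll compare the masked readings.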